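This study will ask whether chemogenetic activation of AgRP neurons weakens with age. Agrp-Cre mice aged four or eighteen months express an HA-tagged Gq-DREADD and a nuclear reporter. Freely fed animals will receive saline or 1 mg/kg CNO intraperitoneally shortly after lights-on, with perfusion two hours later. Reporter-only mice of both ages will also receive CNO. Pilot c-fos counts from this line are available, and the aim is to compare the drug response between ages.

**Endpoint.** The choice of marker depends on receptor coupling. A Gs-DREADD would call for phospho-CREB, because it can act in AgRP neurons without a measurable c-fos response. These mice carry a Gq-DREADD, which does induce c-fos in this population. The primary endpoint will therefore be the usual percentage of reporter-positive nuclei containing c-fos.

**Scoring.** An observer unaware of age and treatment will pool anatomically matched sections into one value per mouse. HA immunostaining will confirm receptor expression.

**Model.** For receptor-expressing mice, a linear model will include age, treatment and their interaction. The interaction estimates how the CNO-minus-saline difference changes with age and will be reported with its 95% confidence interval. Reporter-only animals will provide a check on receptor-independent drug effects.

**Sample size.** Simulations using the pilot's between-mouse variability will set group sizes for 80% power to detect the smallest interaction of interest at two-sided α = 0.05.

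**Interpretation.** A smaller CNO-induced increase in older mice will be read as a weaker response, considered alongside baseline counts and receptor expression.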